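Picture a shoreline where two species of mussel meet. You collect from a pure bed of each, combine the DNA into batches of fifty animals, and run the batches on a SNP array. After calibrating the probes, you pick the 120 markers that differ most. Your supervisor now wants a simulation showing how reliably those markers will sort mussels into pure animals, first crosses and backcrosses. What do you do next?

Genotype some of those same mussels individually, and calculate Fst both ways against one reference population. Even well-calibrated pools can exaggerate divergence, possibly by missing rare alleles, and held-out pools share that bias. Your simulation would promise too much.

Next, turn zeros into 0.025 and ones into 0.975. Replace each pooled frequency f with the first draw from Beta(200f, 200(1 − f)) that lands closer to the other species. Lower that 200 until panel Fst falls by at least the excess you measured, then simulate. Remember, this cautious heuristic has been checked only on simulated hybrids.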